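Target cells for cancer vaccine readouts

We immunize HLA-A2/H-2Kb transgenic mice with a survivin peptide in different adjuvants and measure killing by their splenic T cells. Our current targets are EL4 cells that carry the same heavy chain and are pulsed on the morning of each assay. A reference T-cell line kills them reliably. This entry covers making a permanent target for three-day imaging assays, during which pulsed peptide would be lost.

Use a single-chain trimer containing human β2m, unmodified Y84 and H74L (mature numbering). Do not default to mouse β2m with Y84A or the disulfide trap. In this chimera, either can escape recognition completely and make every adjuvant look useless.

1. Place the epitope immediately after the human β2m leader, so that cleavage exposes its correct N-terminus.
2. Append a glycine-serine linker of 15 residues. Omit cysteine, since no trap is wanted.
3. Append mature human β2m, because the mouse protein may support the human domains poorly.
4. Connect the membrane-bound chimera through another glycine-serine linker, of 20 residues. It carries H74L because that substitution reportedly steadies peptide binding.
5. Stain transduced cells for human β2m to establish surface delivery.
6. Compare reference-line killing of these cells, pulsed targets and an irrelevant-epitope trimer, because staining cannot establish recognition.
7. If only pulsed targets die, change β2m and groove residues one at a time, as their individual effects are unknown.

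Repeat these checks for every epitope, since experience with the design is limited. Killing these targets does not demonstrate natural survivin processing.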